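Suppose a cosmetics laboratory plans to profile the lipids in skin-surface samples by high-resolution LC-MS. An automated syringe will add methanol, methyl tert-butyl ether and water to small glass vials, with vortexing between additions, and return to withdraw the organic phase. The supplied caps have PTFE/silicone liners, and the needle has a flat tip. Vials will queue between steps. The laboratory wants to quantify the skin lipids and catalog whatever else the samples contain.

Question 1. Would everything in these extracts come from the skin?

No. Silicone-backed liners that are pierced repeatedly and vortexed with this ether release intense polysiloxane contamination, which could be mistaken for residue from skin products. Neither the PTFE face nor avoiding plastic labware prevents it. Punctures fracture the face and expose silicone, although the evidence for that is only descriptive. Solvent washing the exposed silicone is one possible route, but removing the silicone helps whatever the route.

Question 2. How should the equipment and handling change?

The main change is to plain PTFE discs without backing, which should lower the peaks more than 100-fold. PTFE/red rubber achieves only about a tenfold reduction.

The needle must change too. A flat tip occasionally cores a disc, blocking the syringe or shedding debris into the sample. A narrower conical needle with a bottom port clogs less but still does so. A conical side-port needle, point style 5, works consistently, though the needle evidence is qualitative.

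Discs do not reseal, so the laboratory should add labeled internal standards beforehand and keep queued vials at 4°C. It should also weigh a pierced vial of solvent before and after the longest queue, because ratios to standards can look steady while solvent escapes. If the loss matters, a shorter queue is the first thing to try.

Question 3. How does the laboratory decide for its own system?

The contamination and remedy are established for one robot, so it should prepare blanks without skin material under both closures, including every puncture and vortex step. It then compares the polysiloxane series, recognizable by steps of 74.019 Da. If both blanks are low, the supplied caps can stay. If both are high, it should examine the solvents, other vials and LC system. If discs lower the series sharply, it should switch to discs and the side-port needle before extracting any skin samples.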